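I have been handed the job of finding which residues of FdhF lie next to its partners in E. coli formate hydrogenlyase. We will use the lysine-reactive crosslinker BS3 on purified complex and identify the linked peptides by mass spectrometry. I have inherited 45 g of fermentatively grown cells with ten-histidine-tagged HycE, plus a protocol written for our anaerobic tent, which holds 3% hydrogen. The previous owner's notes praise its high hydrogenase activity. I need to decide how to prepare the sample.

Most people would follow the tent protocol to protect the metal centres. That would give me active hydrogenase with barely any FdhF to crosslink. I need the interface, so I will work in air from lysis until the reaction is quenched, accepting partial occupancy.

The tent's hydrogen may reduce a metal site in HycF and weaken its attraction to FdhF. This is unproven, the evidence is from a single laboratory, and I cannot assume that a hydrogen-free tent would solve it. I can check by splitting one batch between atmospheres, matching lysis and buffers, and comparing FdhF-to-HycE ratios.

1. I will sonicate 15 g of cells in 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT. That much DTT is compatible with retention. HEPES replaces Tris, which would consume BS3, so I must confirm that FdhF survives the swap.
2. I will spin at 4,000g for 15 minutes, then take the supernatant to 100,000g for an hour.
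3. The membranes get an hour in 0.5% LMNG, and subsequent buffers get 0.005%.
4. I will load and wash the nickel column at 50 mM imidazole, watching for elution around 70–300 mM.
5. After gel filtration without imidazole, I want the earlier main species. The later one is missing HycC and HycD.
6. I will pool wherever the 80 kDa band tracks the Hyc subunits, verify it by mass spectrometry, and measure the yield before using the other 30 g.
7. Then I will crosslink on the bench, quench, digest and search for links from FdhF to HycB and HycF.

A roughly twentyfold drop in hydrogen uptake will not alarm me. My write-up must say that the complex was exposed to air, and I will be wary of links near the damaged [NiFe] site or the membrane junction.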